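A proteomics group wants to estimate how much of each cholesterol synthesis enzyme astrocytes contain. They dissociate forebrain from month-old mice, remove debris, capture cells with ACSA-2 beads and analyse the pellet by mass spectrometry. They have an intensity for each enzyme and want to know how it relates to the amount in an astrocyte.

A pellet sums its cells, so an enzyme's mean amount per cell is

M = aA + oO + rR,

where a, o and r are the fractions of astrocytes, O4-positive oligodendroglia and remaining cells, and capitals denote their respective contents. Reading M as A is safe only when a approaches one.

Beads, however, capture whatever displays their antigen. Some oligodendroglia probably qualify through ATP1B2, so a can be near 0.6 and o near one-third. Recapturing bead-bound cells barely changes that ratio.

Removing a fraction d of the oligodendroglia through a different antigen, while sparing astrocytes, gives

a′ = a / (1 − do).

If d is about 0.9, purity approaches 85%, with roughly one cell in twenty still O4-positive.

A magnet cannot distinguish two kinds of bead, which fixes the order. After Fc blocking, incubate with anti-O4 beads for 15 minutes at 2–8°C, wash, and pass through a magnetic column. Keep the flow-through and washes, and only then label and select with ACSA-2.

These fractions are weakly established, so measure yours by staining depleted and undepleted halves for ACSA-2, O4 and viability.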